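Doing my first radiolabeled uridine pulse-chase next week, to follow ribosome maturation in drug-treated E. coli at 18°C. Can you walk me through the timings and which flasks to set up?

Start with a 5-minute pulse and a two-hour chase, and pilot it on vehicle cells, since timing at 18°C depends on strain and medium.

1. Grow cells at 18°C in defined medium without uracil or uridine to an OD600 of 0.3.
2. Set up three 35 ml flasks containing vehicle, drug, and chloramphenicol at similar growth inhibition to control for indirect effects. Pretreat for 30 minutes, staggering the flasks.
3. Pulse with tritiated uridine at 2 µCi/ml, then chase with 1 mM unlabelled uridine.
4. Take 5 ml at 0, 5, 15, 30, 60 and 120 minutes onto crushed frozen buffer, then pellet cold and freeze.
5. Lyse with unlabelled carrier cells to provide UV markers, run sucrose gradients and count the fractions. Start with the 0, 30 and 120 minute samples.

Vehicle counts should move from precursors into mature subunits and 70S, while an assembly block leaves them lagging. Plot percentages of each gradient's total, because the drug may reduce uptake. A peak near 40S that only appears late could reflect cell damage, so watch OD600 for lysis. To test whether the particles can mature, wash the drug out of a duplicate flask after the pulse and chase for three hours or more.

Check TCA-precipitable counts in the pilot, since nucleotide pools chase slowly. If they keep climbing, add rifampicin with the chase in every flask, accepting that it can affect maturation too. Rehearse once without label, and arrange radioactive waste and fractionator use beforehand.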